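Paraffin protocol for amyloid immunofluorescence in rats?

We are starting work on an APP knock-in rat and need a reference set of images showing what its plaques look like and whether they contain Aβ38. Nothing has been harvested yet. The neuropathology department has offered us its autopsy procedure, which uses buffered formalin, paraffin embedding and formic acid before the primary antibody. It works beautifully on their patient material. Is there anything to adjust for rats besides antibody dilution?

Pilot Bouin's fluid against your usual fixative on opposite hemispheres of a few rats before adopting that procedure. In APP knock-in mice, paraformaldehyde followed by formic acid can leave plaques looking diffuse and Aβ38 smeared or invisible, whereas Bouin's gives solid deposits. Buffered formalin probably shares the weakness. Success with patient material is no guarantee, since human plaques tolerate treatment that mouse plaques do not. The evidence is qualitative and comes from mice, so you need to find out whether rats behave alike.

Bouin's is saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Never let picric acid dry out, as it becomes explosive. Perfuse with saline and immerse immediately, starting with one day in twenty tissue volumes. Embed, cut at about 6 µm and give dewaxed sections four minutes in 98% formic acid.

Stain for N-terminal Aβ and double-label Aβ38 with Aβ42, because Aβ42 alone can look fine either way. Match the imaging settings. If Bouin's sharpens the edges or reveals Aβ38, build your reference set with it.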